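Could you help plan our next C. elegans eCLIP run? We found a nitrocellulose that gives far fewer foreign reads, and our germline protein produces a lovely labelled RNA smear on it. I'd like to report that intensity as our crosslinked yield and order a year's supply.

First measure how much smear appears without UV. Cleaner membranes can still retain more non-crosslinked sample RNA. Allow for roughly a tenth of the signal, sometimes a fifth or more, though few products have been characterized.

Split pulldowns from equal amounts of irradiated and untreated worms across both membranes. At one unsaturated exposure, measure the region you would cut, subtract local background and divide untreated by irradiated. Report that share with your yield.

Retention seldom changes eCLIP profiles much. Order if enrichment over size-matched input agrees between products as well as between replicates.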